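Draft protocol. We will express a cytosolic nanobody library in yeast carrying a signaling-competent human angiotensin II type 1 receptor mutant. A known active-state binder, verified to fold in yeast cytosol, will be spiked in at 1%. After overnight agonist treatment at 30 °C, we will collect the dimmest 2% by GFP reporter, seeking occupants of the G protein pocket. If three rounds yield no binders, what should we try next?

Comments. A library lacking functional binders is the obvious worry, but that would not explain losing the spike.

Notice instead that the binder is present while its target is being made and delivered. A partner that stabilizes a protein can increase its working supply even while hindering each molecule, and a slow readout multiplies the two effects. Human receptors often reach the yeast surface poorly, so there is room for a gain here, and your gate may discard the best clones.

With this receptor, active-state nanobodies can raise agonist-driven output twofold to more than tenfold without raising baseline, probably because chaperoning outweighs competition with G protein. Other pairs inhibit, so the binding site cannot choose your gate. The following scheme should help, though it is untested on libraries.

1. Titrate agonist against the known binder and an irrelevant nanobody, both in library format.
2. If the binder enhances, return to the unsorted library and collect bright cells with agonist.
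3. Counter-sort without agonist, keeping cells at control baseline.
4. Retransform, and keep clones with reproducibly doubled or greater maximal output and unchanged basal output.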